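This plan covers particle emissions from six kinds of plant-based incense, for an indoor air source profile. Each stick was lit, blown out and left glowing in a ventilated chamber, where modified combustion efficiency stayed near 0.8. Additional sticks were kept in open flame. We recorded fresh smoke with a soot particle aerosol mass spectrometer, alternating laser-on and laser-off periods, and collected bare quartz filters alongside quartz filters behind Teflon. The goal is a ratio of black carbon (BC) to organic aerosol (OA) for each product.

We will calculate BC from C₁⁺ through C₄⁺ only. Glowing incense is smoldering biomass, and the instrument's 1064 nm laser probably chars some of the organics in such smoke. Clusters from C₅⁺ upward can then supply about nine tenths of the cluster signal, inflating BC roughly tenfold. The customary C₁⁺–C₅⁺ sum retains the largest single contributor to that excess. Neither laser-off subtraction nor improved fitting removes carbon ions that the laser creates.

1. Fit clusters through C₂₅⁺ at high resolution, resolving C₅⁺ from C₂H₄O₂⁺ at m/z 60.

2. For glowing and flaming runs alike, assign only the clusters at m/z 12, 24, 36 and 48 to BC. Because organics interfere at C₁⁺, estimate it from C₃⁺ using the calibrant's ratio.

3. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with signals in nitrate-equivalent mass. CE is collection efficiency, and RIE is the relative ionization efficiency based on these four ions.

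4. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and would raise the ratio.

5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Values approaching 0.9 with prominent C₅⁺ suggest the artifact.

6. Measure thermal-optical elemental carbon (EC) and organic carbon (OC) across the products and burning modes. Subtract the OC on the quartz behind Teflon to correct for adsorbed vapor. Compare both four-ion and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC if available. Both should agree reasonably for flames, but only the four-ion ratio for smoldering. A single-particle soot photometer would be less independent, since its laser can also char organics.

Support for this cutoff is limited and concerns BC/OA rather than absolute mass, and charring remains an inference. The filters will establish whether it suits incense on our instrument. We will not extend it unchecked to fullerene-rich soot, whose large clusters are real.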